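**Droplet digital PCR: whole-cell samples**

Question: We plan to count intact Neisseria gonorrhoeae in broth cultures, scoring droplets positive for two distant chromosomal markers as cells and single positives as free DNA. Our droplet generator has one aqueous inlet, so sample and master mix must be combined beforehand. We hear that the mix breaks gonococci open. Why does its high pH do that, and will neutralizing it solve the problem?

Answer: PCR reagents do lyse gonococci. Alkalinity is the leading suspect, but that is too weak a basis for adjusting the pH, which could impair amplification and still leave the cells bursting.

DNA released before droplets form can scatter among them, so you may well undercount cells and overcount free DNA. Working fast only shortens the contact. It might shorten it enough, which you can find out as follows.

1. Dilute a fresh, actively growing culture in medium so that the great majority of droplets will be empty.
2. Plate measured volumes of that suspension in replicate for colony counts.
3. At the same time, add the suspension last to replicate reactions and generate droplets at once. Record the delay, and include the longest one your real samples will face.
4. Spin some culture at 1,000 × g for 15 minutes and run the equally diluted supernatant to see how free DNA scores.
5. Cycle, starting with 10 minutes at 95°C.
6. Count double positives, allow for chance pairing of the markers, and divide by the volume of original culture represented in the droplets read.
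7. Compare this concentration with the plate count. A repeatable shortfall, especially with abundant single positives, points to cells breaking before they are enclosed. Agreement supports using your procedure at that timing.

If the counts fall short, move to a chip that takes successive additions, such as a suction-loaded array of dead-end wells. Load cells in culture medium, then PCR mix, then oil. Whatever ingredient is responsible, the cells meet it only inside their wells. This order gives counts in line with the input, although a quick premix may do equally well.

For your instrument, leave the buffer alone and run the plate comparison before counting experimental cultures.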